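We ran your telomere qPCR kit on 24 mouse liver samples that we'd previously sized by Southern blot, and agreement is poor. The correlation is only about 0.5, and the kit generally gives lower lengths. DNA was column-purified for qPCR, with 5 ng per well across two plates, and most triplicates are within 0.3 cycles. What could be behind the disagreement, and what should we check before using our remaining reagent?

My best bet is that the two methods are measuring different things, with extraction and plate effects adding scatter. Southern fragments include subtelomeric DNA, so they usually read longer, while qPCR kilobases depend on the kit's reference. For C57BL/6 DNA cut with HinfI, subtract about 10 kb to get approximate repeat lengths before comparing. Other strains or enzymes need their own calibration. A constant offset doesn't weaken a correlation, though, so for that I'd check these in order:

1. Your length range may be narrow. Within one strain, real differences can be as small as the assay noise, since 0.3 cycles is about 23%. If the Southern values vary by only 10 to 15%, a correlation of 0.5 is unsurprising.

2. The plates may differ. Plot qPCR against Southern, colored by plate. If the groups separate, normalize to samples shared between plates.

3. The telomere reaction may be overloaded. Laboratory mouse telomeres are so long that 5 ng can amplify early enough to distort baseline subtraction. Look for Cq values below about 10 to 12, and reanalyze with the baseline ending before the curves rise.

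4. DNA quality may vary. Column extraction can lower telomere estimates, and liver preps can carry inhibitors and RNA. Check integrity on a gel, quantify by fluorescence, and reclean samples with A260/230 below about 1.8.

5. The Southern may be compressed. Ordinary gels resolve poorly above about 20 kb, so most laboratory strains need pulsed-field sizing.

Also confirm that the kit is the mouse version, because the single-copy primers are species specific.

After those checks, spend a little reagent on one short and one long sample at 5, 1 and 0.2 ng, in triplicate on one plate with the reference and no-template controls. Include their Southern DNA preps if available. Both reactions should be 90 to 110% efficient. A ratio that changes with dilution suggests overload or inhibition, while a gap between preps implicates extraction.

Then rerun at an input in the linear range, with three shared samples per plate. If agreement stays poor, use pulsed-field Southern for lengths, corrected for the offset, and reserve qPCR for large relative differences.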